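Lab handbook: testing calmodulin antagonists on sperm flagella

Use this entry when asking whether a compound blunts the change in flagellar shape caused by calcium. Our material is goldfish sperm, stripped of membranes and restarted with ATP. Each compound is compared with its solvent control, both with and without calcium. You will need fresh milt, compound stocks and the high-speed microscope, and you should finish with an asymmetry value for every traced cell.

1. **Make the base.** Combine 30 mM HEPES-NaOH (pH 7.2), 5 mM MgSO₄, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40. This is a zebrafish recipe, so treat it as provisional.
2. **Remove the membranes.** Add milt to 20 volumes of base with 0.1 mM EGTA, which binds stray calcium. Store on ice and discard after an hour to limit deterioration.
3. **Start with little ATP.** Reactivate in 10 volumes of base with 50 µM ATP, 50 µM ADP and either 0.1 mM EGTA or 0.1 mM CaCl₂. ADP makes beat frequency less variable.
4. **Titrate before adding any compound.** This step matters most. Run solvent controls at 50, 100, 150 and 200 µM ATP in both solutions, holding ADP constant, and log percentage beating apart from frequency. In zebrafish, ATP buys speed at the cost of active cells, and 150–200 µM can silence calcium samples while EGTA samples still move. That limit is thinly supported and may not apply to goldfish. Other species often accept millimolar ATP, so extend the range if cells keep beating.
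5. **Let the calcium tubes decide.** Use the level with the most steadily beating cells there for all treatments, because motionless controls give no waveform to compare. If calcium tubes alone stop, reduce ATP before blaming calcium. Titrate again after changing buffer or species.
6. **Film each treatment.** Choose head-attached cells with free tails, since they stay in view. Begin near 100 frames per second, ensuring at least five traceable frames across a cycle.
7. **Fit θ(s) = κs + b.** Regress pooled tangent angles on arc length and take |κ| as asymmetry, which uses the whole trace. Skewed residuals suggest that regions need separate fits.
8. **Report percentage beating too.** Waveforms describe only the cells that moved, and their frequencies are not physiological.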